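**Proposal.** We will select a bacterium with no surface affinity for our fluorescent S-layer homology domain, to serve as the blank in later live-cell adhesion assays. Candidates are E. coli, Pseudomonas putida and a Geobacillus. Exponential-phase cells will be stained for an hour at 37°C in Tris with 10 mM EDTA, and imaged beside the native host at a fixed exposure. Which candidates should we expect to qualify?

**Review.** The selection rests on finding nothing, under conditions that can pull apart the thing being sought. Fragile associations fail first during handling, so a sturdy positive control says little about them. Protein chemists encounter this when salt and dilution on a sizing column separate two partners held by charge, which then seem never to have bound.

Your disruptive step is EDTA, which frees lipopolysaccharide and breaks up S-layers. I expect a bright host and quite possibly three dark candidates, but they may not deserve to qualify. E. coli and Geobacillus can both bind a domain of this family when untreated and show nothing in EDTA, probably because the ligands leave with their outer layers. Your chosen blank could thus be a binder in the adhesion assays.

Please add an untreated portion for every candidate, however confidently its wall chemistry predicts a negative. Use about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, with and without EDTA, and include tag-only samples. Wash twice and identify intact cells by phase contrast. Accept a strain as your blank only if both portions stay dark.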